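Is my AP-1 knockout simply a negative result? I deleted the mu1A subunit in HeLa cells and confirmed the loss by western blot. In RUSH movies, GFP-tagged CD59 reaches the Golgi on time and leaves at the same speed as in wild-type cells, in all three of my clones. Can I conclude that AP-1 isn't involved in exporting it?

Best answer: Not yet. Without AP-1, microtubule-dependent tubules can carry cargo away apparently unsorted, leaving Golgi decay looking normal.

Run wild-type and knockout cells with and without 10 µM nocodazole, from four hours before release onward. Confirm that controls still export, fit each post-peak decline, and divide the knockout time constant by the wild-type one. A larger ratio in nocodazole suggests a bypass and shows a role in microtubule-independent export.

Also check untreated knockouts for excess tubules carrying CD59 together with a normally separate cargo, such as VSVG. Sharing suggests failed sorting.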